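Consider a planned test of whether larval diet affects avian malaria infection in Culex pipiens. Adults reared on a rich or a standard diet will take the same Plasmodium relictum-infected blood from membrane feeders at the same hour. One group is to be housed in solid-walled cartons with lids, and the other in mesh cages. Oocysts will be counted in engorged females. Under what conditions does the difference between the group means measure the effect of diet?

Write each group's expected count as a baseline for that feed, plus a diet contribution, plus a housing contribution. Subtracting one group from the other cancels the baseline and leaves:

expected difference = diet effect + difference in housing effects.

Synchronised feeding does not guarantee that the last term is zero. Anopheles coluzzii in dark enclosures before, during and after a P. falciparum meal acquire infection more often, and grow more oocysts, than under standard light, at the same feeding time and with no detectable difference in meal size. That knowledge comes from one colony and one cultured strain fed in the afternoon. It is not established for Culex, but we cannot assume the term vanishes there.

One measured difference cannot determine two unknowns, however many mosquitoes are dissected, so diet and housing are confounded. The housing term must be cancelled by design. Use identical containers, covers and lighting at all three stages, and put both diets on each shelf. Then take the difference within each feed as the estimate of the diet effect.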